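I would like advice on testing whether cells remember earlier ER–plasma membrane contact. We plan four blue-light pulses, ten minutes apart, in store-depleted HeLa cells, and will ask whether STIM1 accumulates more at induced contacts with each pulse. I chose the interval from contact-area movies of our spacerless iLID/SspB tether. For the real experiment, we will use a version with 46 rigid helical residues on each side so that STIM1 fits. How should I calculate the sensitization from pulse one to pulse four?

First establish recovery for the long tether, because leftover contacts could look just like memory. Longer rigid spacers produce faster-forming, larger contacts that disperse more slowly and plateau further above baseline. Sharing iLID does not make the timing transferable. Ten minutes is short even without a spacer, where halfway recovery takes roughly six minutes after dim light.

1. Estimate the spacing. Your 92 residues at 0.15 nm each take a gap of about 9 nm to about 23 nm. That should admit STIM1, whereas a narrow gap largely excludes it. Check STIM1 itself, since MAPPER labels either spacing.
2. Calibrate with a single pulse under the intended store depletion, expression and illumination. More expression enlarges contacts, and brighter light accelerates formation and recovery.
3. Outline contacts in the plasma membrane partner's channel with top-hat filtering and Otsu thresholding, rejecting pre-existing intracellular puncta. Save area fraction, mean size and density. ER structures can be miscounted, and TIRF intensity also reflects gap width.
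4. Describe growth by A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and loss by A(t) = P + (A_peak − P)exp(−k_off·t), with P fitted freely. Calculate the half-times as ln2/k and the carryover as (P − A₀)/(A_peak − A₀).
5. Monitor recovery, including STIM1, with non-activating wavelengths until the plateau holds steady. Five half-times removes about 97% of the decaying component, but that only brings you near P. Confirm a return to A₀ before pulsing again.

If baseline returns, divide the background-corrected STIM1 signal per contact area at pulse four by that at pulse one. Compare the late response with cells receiving their first pulse at that same time after store depletion.

If baseline does not return within a practical wait, that ratio cannot separate sensitization from continued tethering. Try an intermediate spacer or the abscisic acid system, which leaves smaller residuals but needs hours for washout, and recheck both recovery and STIM1 access.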